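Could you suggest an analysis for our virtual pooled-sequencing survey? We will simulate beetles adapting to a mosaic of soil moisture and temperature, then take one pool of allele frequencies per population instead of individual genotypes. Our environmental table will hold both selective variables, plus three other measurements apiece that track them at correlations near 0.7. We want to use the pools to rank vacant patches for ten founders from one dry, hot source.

Your table mixes true drivers with correlated proxies. In patchy simulations, fitting these jointly can cost geometric genomic offset about a third of the variation it explains in establishment, sometimes leaving it behind plain environmental distance. Expect that risk with pools too, although the remedy's advantage is unproven for field data or missing drivers.

Fit one latent factor mixed model per standardized variable. Bind the coefficients into B, with L SNP rows and eight columns. For each patch's identically scaled difference from the source, d, calculate dᵀBᵀBd/L. Choose the patches scoring lowest.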